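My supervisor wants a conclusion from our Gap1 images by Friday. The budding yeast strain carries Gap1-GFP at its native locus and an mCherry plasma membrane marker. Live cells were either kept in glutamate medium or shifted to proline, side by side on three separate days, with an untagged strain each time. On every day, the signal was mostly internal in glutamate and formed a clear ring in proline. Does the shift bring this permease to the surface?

A new ring would make me suspect the label if the protein were fused to mTagBFP2. Those fusions can show false plasma membrane signal that appears in some yeast experiments and vanishes in others, and they need confirming with a different fluorescent protein. Our Gap1 carries GFP, and the only other tag is mCherry. That problem does not apply, so I can analyze the images we have without rebuilding the strain.

First I will confirm that exposure and illumination matched between conditions, and use the untagged cells to establish how much green signal is autofluorescence.

Next I will hide the file names and select cells in the transmitted-light images, so that bright rings do not steer my choice. In a middle section of each cell, I will check that the green ring coincides with the red marker. This distinguishes the cell surface from the edge of a large vacuole.

Then I will score the fraction of cells with a surface ring and measure background-corrected peripheral fluorescence as a share of the whole-cell total. The share matters because the nitrogen source can also change how much Gap1 a cell contains, and brighter cells alone would not demonstrate redistribution.

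Finally, I will plot glutamate and proline as a pair for each day, treating the three days as my replicates.

If the measurements bear out what is visible, I will write that shifting to proline increases the share of Gap1-GFP at the plasma membrane. That is a sensible place for an amino acid permease on a poor nitrogen source. I will name the fusion in the claim, as I would for any tagged protein, and send the figure on Friday.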